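An antibody column catches a soluble HIV envelope protein by recognising its shape. Some sugar attachment sites look fuller in the captured protein than in the whole secreted population, possibly because molecules missing sugars fold badly and flow through. The general difficulty is that ease of recovery can be tied to the very property you care about. Now try a cell preparation.

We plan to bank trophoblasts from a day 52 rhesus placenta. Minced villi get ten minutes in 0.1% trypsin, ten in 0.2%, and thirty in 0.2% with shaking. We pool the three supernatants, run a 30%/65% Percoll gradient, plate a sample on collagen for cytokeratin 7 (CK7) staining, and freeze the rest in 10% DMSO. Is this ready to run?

Ask what is still in the flask. Those supernatants are our captured protein, and the undigested tissue is our flow-through. If different cells come loose at different speeds, we will bank a small, skewed share of the placenta. Unlike the protein chemist, we want one cell type, so we need to know when it emerges, and no analogy can tell us that.

In these villi, it emerges late, perhaps because mild trypsin clears surface material first. The first three rounds give few cells, only about 40% of them CK7-positive and vimentin-negative. Most of the others carry both markers, so CK7 alone would reassure you falsely. Later rounds give far more cells, typically over 90% pure, with very little stroma after Percoll and plating.

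So change the plan. Set rounds 1–3 aside, repeat the thirty-minute digest five more times at 37 °C, and take rounds 4–8 to the gradient. Stain both pools for both markers after 24 hours in culture.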